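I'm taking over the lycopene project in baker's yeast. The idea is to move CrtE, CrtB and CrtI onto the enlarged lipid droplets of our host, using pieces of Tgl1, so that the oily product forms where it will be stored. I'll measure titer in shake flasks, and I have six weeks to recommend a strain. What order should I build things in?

CrtI comes first, by itself. It acts last, and its substrate, phytoene, is the most hydrophobic. If I jumped to three anchors, beating the parent wouldn't tell me whether one was better. With prodeoxyviolacein in this kind of host, multiple anchors can forfeit over half the best single fusion's yield. Other labs find no such cost with other products, so lycopene needs its own check.

I'll remove one arm of the Tgl1 hairpin and keep the hinge with its proline and positive residues, since anchoring fails without it. I want CrtI facing inward, fused at an end it tolerates. Microscopy will confirm its location. For orientation, I'll treat a gentle lysate with proteinase K and blot it, expecting inward cargo to survive.

Next I'll try CrtE and CrtB individually, facing the cytosol wherever the substrate is water-soluble. Only then will I combine anchors, running triplicate flasks against both the parent and the leading single fusion, with identical promoters and copy numbers. I'll recommend that single fusion unless a combination tops it.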